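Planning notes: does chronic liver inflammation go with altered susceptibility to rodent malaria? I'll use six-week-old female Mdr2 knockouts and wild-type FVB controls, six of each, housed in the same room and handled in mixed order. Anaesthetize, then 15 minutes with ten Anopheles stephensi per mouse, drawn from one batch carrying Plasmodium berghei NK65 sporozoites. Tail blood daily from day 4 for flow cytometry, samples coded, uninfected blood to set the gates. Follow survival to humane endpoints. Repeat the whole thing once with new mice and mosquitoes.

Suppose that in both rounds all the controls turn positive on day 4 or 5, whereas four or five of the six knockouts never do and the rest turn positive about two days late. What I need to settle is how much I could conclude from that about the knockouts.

Let's ride along with a sporozoite. We sit in a salivary gland until our mosquito probes, land in the skin, and reach the liver over minutes to hours. We then spend a little over two days growing in a hepatocyte before releasing thousands of merozoites, which multiply very roughly tenfold daily in blood. A two-day delay therefore suggests around a hundredfold fewer parasites leaving the liver, if blood growth is normal. With so few successful founders, many mice would get none, so the delays and the negatives fit together.

Could we simply have been delivered in smaller numbers? Individual bites vary greatly, but ten mosquitoes per mouse, one batch and mixed handling spread that variation across both groups. All twelve controls become positive promptly, while eight to ten of twelve knockouts never do. Chance dosing would hardly sort itself that way twice. Mosquitoes would have to deliver tens of times fewer parasites specifically to knockouts, which is unlikely when both groups lie anaesthetized for 15 minutes. Counting fed mosquitoes is an easy check.

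What do we meet in the knockout liver? By six weeks it is already inflamed, but it also has bile acid injury, altered lipid handling and developing fibrosis. Any of these could impede our entry or growth, so this matters when we name a cause. Also, because we are counted only in blood, the readout cannot say exactly where we were stopped.

We can conclude that Mdr2 knockouts are strongly, though incompletely, resistant to mosquito-transmitted P. berghei NK65, so chronic liver inflammation does go with reduced susceptibility in this model. The likeliest block is before the blood stage, but we have not shown that inflammation causes it. Liver parasite load about 40 hours after counted intravenous sporozoites, plus a separate infected-blood challenge, would locate the block. Better survival would mainly reflect escaping infection and would not by itself show milder disease.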